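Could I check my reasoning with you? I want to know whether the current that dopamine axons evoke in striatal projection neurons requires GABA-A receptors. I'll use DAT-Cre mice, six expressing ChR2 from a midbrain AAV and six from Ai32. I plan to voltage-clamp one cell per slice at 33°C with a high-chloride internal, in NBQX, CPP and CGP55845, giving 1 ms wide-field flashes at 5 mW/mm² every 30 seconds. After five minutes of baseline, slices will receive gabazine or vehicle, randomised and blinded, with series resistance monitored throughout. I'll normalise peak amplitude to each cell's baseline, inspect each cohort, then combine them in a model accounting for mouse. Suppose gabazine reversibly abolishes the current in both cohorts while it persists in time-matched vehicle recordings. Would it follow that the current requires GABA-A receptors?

Inferring receptor dependence from an antagonist assumes that the drug is selective and that the response would otherwise have persisted. Persistence deserves attention because transmission from dopamine axons tends to run down with repeated stimulation, more readily than at many conventional synapses. However, flashes are well spaced, vehicle recordings are time-matched, and series resistance is monitored. Neither rundown nor deteriorating access would explain a current that disappears in gabazine and returns on washout.

Selectivity is the next concern. A high-chloride internal makes both chloride and cation currents inward at negative potentials, so polarity cannot identify the receptor. The argument does not rely on polarity, though, and ionotropic glutamate and GABA-B receptors are already blocked. Gabazine can inhibit glycine receptors at high concentrations, but at customary low micromolar doses this is an unlikely explanation for complete abolition. A direct photocurrent or light artefact would not be expected to disappear either.

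The two expression methods have different weaknesses. Ai32 can label cells that expressed Cre only during development, whereas viral expression varies with injection placement and load. Inspecting the cohorts separately and finding abolition in both makes an artefact peculiar to either method unlikely. Normalisation could hide differences in absolute amplitude, but these do not bear on whether the current is blocked.

Wide-field illumination could also recruit an intermediate neuron or evoke release directly from terminals, and gabazine reaches receptors throughout the slice, including those on dopamine axons. These possibilities would matter for claims that the connection is monosynaptic, that GABA itself leaves the dopamine axons, or that the relevant receptors lie on the recorded cell. The stated conclusion requires none of those claims, since dependence holds wherever in the pathway the receptors act.

The experiment should go ahead as planned. Given the proposed outcome, it would follow with high confidence that the evoked current requires GABA-A receptors under these recording conditions, with little remaining risk of a misleading interpretation.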